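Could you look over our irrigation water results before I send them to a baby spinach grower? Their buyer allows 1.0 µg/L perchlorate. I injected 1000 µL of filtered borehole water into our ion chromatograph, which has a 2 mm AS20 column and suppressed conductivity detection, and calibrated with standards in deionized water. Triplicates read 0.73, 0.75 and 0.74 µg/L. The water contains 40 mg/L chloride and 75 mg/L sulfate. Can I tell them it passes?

Not yet. At this injection volume, perchlorate rides on the tail of ordinary anions and can read 30–50% low near 1 µg/L, however well replicates agree. Losses worsen with larger injections and lower concentrations.

Spike similar perchlorate-free water at 1.0 µg/L and inject 1000 µL. Divide its peak area by that of an equal deionized-water standard to get recovery, then divide your result by that fraction. Recovery below 74% means a probable exceedance, which needs confirmation by matrix-matched calibration or mass spectrometry. Laboratories' experience varies, so rely on your own measured recovery.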